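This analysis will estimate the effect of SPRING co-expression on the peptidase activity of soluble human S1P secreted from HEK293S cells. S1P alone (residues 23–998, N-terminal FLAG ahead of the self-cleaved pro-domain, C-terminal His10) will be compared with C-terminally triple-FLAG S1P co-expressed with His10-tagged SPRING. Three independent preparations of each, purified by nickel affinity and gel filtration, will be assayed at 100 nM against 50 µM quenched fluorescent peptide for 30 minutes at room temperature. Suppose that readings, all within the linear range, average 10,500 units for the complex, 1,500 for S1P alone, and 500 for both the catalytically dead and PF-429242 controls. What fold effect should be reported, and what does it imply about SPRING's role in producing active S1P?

We start with what the readings share. The dead enzyme and inhibitor controls agree at 500 units, so we treat that as background. An additive background does not cancel in a ratio, and subtracting it leaves 10,000 units for the complex and 1,000 for S1P alone.

Now we ask what differs besides SPRING. Could the N-terminal FLAG suppress the lone enzyme? It would have to remove about 90% of the activity to explain this gap. Yet it is a short tag at the far end of a pro-domain that is cleaved from the catalytic portion. Pro-domain fragments can remain bound, but there is little reason to expect FLAG to strengthen their inhibition that much. The differing C-terminal tags are also unlikely to matter on this scale.

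We also purify through different partners. Pulling on SPRING selects the S1P bound to it, whereas pulling on S1P collects all its secreted forms. Equal molarity therefore need not mean equal amounts of mature, uninhibited enzyme. That could account for much of the gap, but maturation is part of the co-expression effect we want to measure. It just prevents us from assigning the ratio specifically to kcat or to total secreted yield.

We should report about tenfold higher background-corrected activity per mole of purified S1P. SPRING strongly promotes formation or maintenance of the active enzyme, while the 1,000 units remaining without it indicate that co-expressed SPRING is not absolutely required.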